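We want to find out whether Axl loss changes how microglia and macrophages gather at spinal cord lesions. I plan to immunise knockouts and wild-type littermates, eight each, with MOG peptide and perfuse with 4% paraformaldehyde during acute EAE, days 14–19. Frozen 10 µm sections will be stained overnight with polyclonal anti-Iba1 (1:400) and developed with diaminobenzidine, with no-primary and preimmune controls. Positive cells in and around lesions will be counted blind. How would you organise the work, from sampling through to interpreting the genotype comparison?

Lesions in EAE are patchy and change quickly, so sampling matters most. Balance sexes, mix genotypes within cages, score the mice daily, and perfuse littermate pairs on the same prespecified day within your window. Record onset and clinical score for each animal. Post-fix uniformly, cryoprotect in sucrose, and take regularly spaced sections from cervical, thoracic and lumbar cord.

Define lesions on adjacent sections using myelin and nuclear stains, so that Iba1 does not determine where you count. Stain both genotypes together, with peroxidase quenching, identical development times and your two controls.

Could Axl loss lower Iba1 enough to hide cells? They would have to fall below detection, because a somewhat paler cell still counts as one. Iba1 is abundant even in resting microglia and generally rises with activation, and its expression is not known to require Axl. Losing an inflammation-dampening receptor would, if anything, favour more activation. With overnight incubation and enzymatic amplification, a modest expression change should leave the counts essentially intact, so Iba1 is a suitable marker here.

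Count positive cell bodies with a counterstained nucleus in the lesion core, a fixed surrounding band, perhaps 100 µm wide, and normal-appearing white matter. Express these as cells per square millimetre, and record lesion number and area too. Average within each mouse, giving eight values per genotype, and report differences with confidence intervals alongside the clinical course. Describe the cells as microglia/macrophages, since Iba1 labels both.

Go ahead with the stain as planned. Lower density at comparable knockout lesions would mean reduced accumulation, higher density would mean increased accumulation, and a shift between rim and core would mean that Axl loss changes how the cells distribute around the damage.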